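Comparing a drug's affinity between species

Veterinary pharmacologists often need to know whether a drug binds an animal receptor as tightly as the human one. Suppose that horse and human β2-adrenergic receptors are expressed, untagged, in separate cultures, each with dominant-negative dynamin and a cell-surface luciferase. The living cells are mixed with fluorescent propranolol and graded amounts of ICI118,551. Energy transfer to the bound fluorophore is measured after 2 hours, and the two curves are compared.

An apparent species difference can arise from the cells' response to the drug. This readout tracks the abundance of surface receptors along with their occupancy, and mutant dynamin restricts only their removal. In β2 assays held at room temperature, dilute ICI118,551 produces a hump above the starting signal, conceivably by promoting receptor export. Holding the cells on ice for the 2 hours eliminates it. Whether the horse receptor shares this behavior must be checked directly.

Prepare an iced plate and a room-temperature plate for each species, and read each promptly after adding substrate. Correct for wells lacking tracer and define tracer alone as 100%. A hump confined to the warmer plate suggests a cellular response, so use the iced condition for both species. A hump at both temperatures calls for an optical control using cells with no transfected receptor. Trimming the high points or forcing the fit through 100% merely disguises the distortion.

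Fit steadily falling curves to one site and compare Ki values, where Ki = IC50/(1 + [tracer]/Kd). Each receptor needs its own Kd at the chosen temperature. Establish that longer binding leaves each IC50 stable, and quote the temperature, since cooling can shift affinity.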